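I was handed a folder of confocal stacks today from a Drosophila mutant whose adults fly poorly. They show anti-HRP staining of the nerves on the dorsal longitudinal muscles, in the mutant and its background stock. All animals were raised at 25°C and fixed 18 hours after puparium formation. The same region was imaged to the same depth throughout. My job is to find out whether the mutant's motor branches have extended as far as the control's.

Is tracing enough for this? I would distrust length if I were using it to judge synapse maintenance in aging adults. There, HRP goes on labeling branches whose synapses have decayed, and the arbor often stays level or grows. I would then need the fraction of HRP-defined boutons still carrying Synapsin and dPak.

But these are 18-hour pupae. Their nerves are still spreading over developing muscle, and the mature adult boutons have yet to form. There is no age-related loss of adult synapses for the membrane to conceal. I am being asked how far the branches extend, and HRP shows that directly.

So I will trace as usual. I'll mask the genotypes, check that staging and staining are comparable, and measure the branches through each stack in three dimensions. I'll take one total length per animal and compare mutant with background using a two-sided test, reporting the difference and its confidence interval. If the mutant arbors are shorter, I will report reduced outgrowth at this stage. The existing images are sufficient for that.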